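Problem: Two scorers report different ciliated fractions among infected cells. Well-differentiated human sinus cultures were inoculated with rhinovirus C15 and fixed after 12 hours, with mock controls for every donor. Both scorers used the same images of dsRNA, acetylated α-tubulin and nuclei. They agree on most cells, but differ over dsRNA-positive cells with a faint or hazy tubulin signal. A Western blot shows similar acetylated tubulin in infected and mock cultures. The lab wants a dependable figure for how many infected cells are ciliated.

Likely cause: Infection can redistribute acetylated tubulin from the apex into the cell body, so both scorers may be missing ciliated cells. Sharper imaging will not restore the tufts, and the blot looks normal because the total amount changes little. CDHR3 is no substitute, as it declines too. FOXJ1 stays roughly stable at this time.

Remedy: Let FOXJ1 decide cell identity.

1. Stain spare inserts with anti-dsRNA J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200). Both are mouse antibodies and need isotype-specific secondaries. Apply directly conjugated anti-acetylated tubulin last, and include a nuclear stain.
2. Fix the FOXJ1 cutoff by comparing tufted and untufted cells in the same donor's mock.
3. Image the whole depth at intervals no greater than 1 µm. Pair each dsRNA signal with its nucleus in orthogonal views. Most signals are perinuclear, but expect roughly a fifth to form a peripheral ring with the nucleus displaced apically.
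4. Enter every FOXJ1-positive cell as ciliated, with or without a tuft. In a second column, describe tubulin as apical, dispersed or absent.
5. Enter cells with neither feature as non-ciliated. Enter FOXJ1-negative cells with an obvious tuft as ciliated, with a flag. Keep untraceable cells on a separate list.
6. Calculate ciliated infected cells divided by scorable infected cells for each donor. Subtract the tuft-only fraction to show the shortfall.

Confirmation: This explanation comes from one genotype and few donors, and not every lab finds the same, so test it. Compare the share of FOXJ1-positive cells without tufts in infected cells, uninfected neighbors and mocks. A higher share in infected cells, particularly with dispersed tubulin, points to damage over immaturity. Numerous flagged cells cast doubt on FOXJ1 stability. Neither count includes cells that have detached, and missing staining does not prove that cilia were shed.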